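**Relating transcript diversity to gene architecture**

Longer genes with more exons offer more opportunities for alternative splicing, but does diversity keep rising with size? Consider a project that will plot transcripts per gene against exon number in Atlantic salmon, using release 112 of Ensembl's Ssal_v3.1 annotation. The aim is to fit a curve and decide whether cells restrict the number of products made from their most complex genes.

A fitted curve inherits the limits of its measurements. In this annotation, no gene has more than ten transcripts, so average counts cannot climb past ten however many exons are available. A curve that levels off can therefore look like cellular restraint without demonstrating it. The pipeline may cap the models it retains, or sparse evidence or stringent quality filters may make them run out. Under any of these explanations, the counts do not establish what a cell produces.

Before fitting, take the full GTF with no genes or transcripts removed, count unique transcript identifiers per gene, and list how many genes have each count. Treat the terminal value as the category "ten or more".

Next, group genes by exon number. For each group, divide the number in that category by the group's size, and display this fraction alongside the distribution. It shows where the curve relies most heavily on open-ended counts.

Report the relationship as one between exon number and annotated transcripts, and draw no conclusion about a cellular limit from its plateau.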